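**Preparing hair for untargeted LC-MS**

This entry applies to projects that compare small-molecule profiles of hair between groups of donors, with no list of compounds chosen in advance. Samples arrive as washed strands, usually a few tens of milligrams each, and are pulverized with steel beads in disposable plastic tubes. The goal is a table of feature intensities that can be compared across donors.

Always move the dry powder to a clean tube before adding solvent. Extracting in place saves material, but solvent leaches contaminants from bead-scratched walls, including reinforced ones. These can suppress analyte signals, which no blank correction restores.

1. Give milling tubes three methanol rinses, and give beads three water washes and three isopropanol washes, to remove surface residues. Let both dry fully.
2. Dry the hair under vacuum to constant mass, allowing about five hours, because hidden moisture distorts weights.
3. Mill short lengths with three beads for roughly 30 seconds. Add no liquid, which hinders pulverization.
4. **Tip the powder into a clean, tared tube and record its mass.** This separates it from the damaged plastic and accounts for losses. Exclude the beads, and never scrape or rinse out the remainder, which would carry contamination across.
5. Extract with 1 mL of methanol, sonicating for one hour in an ice bath to limit heating.
6. Spin until clear to remove particles. Pipette the same supernatant volume from every sample into a clean tube.
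7. Concentrate by vacuum evaporation at room temperature, redissolve in 100 µL of 1:1 acetonitrile and water, and place in a glass insert. If no evaporator is available, accept up to tenfold greater dilution and inject little, because methanol can distort peaks.
8. Reject features below three times their intensity in full-process blanks, including milling and mock transfer, since these may be background.
9. Report intensity divided by transferred mass, because only that powder was extracted.

During setup, use the briefest milling that brings filtered feature counts to a plateau. Inject pooled extract at several volumes to maximize features with little saturation.

The transfer rests on limited evidence, so compare feature counts and total signal in milled-tube and transfer blanks. Examine samples for polymer series too, as loaded tubes may wear differently. Transfer may be unnecessary with steel jars or demonstrably interference-free targeted assays, and impractical for unweighable amounts.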